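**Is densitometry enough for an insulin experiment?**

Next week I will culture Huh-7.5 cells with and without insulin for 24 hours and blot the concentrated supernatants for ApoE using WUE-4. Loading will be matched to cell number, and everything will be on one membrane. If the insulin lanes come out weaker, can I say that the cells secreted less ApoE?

**Best answer:** Treat all your concentrates, controls too, with neuraminidase for an hour at 37°C before running the gel. Include buffer-only mocks, and make sure the enzyme merges the slower bands into a faster one.

Huh-7.5 ApoE gives a weaker WUE-4 signal when it bears sialic acid, even on a denaturing blot. If insulin increases sialylation, your lanes could fade with no fall in secretion, and matched loading on one membrane would not correct that. Claim a decrease only if you see it after digestion.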